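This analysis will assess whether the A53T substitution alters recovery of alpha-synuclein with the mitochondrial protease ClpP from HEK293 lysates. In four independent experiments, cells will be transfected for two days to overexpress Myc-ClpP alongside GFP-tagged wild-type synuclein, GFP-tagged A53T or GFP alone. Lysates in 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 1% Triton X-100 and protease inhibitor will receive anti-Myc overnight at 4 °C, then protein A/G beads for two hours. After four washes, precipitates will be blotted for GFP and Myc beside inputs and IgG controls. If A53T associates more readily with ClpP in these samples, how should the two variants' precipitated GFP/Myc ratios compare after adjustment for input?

The precipitated GFP/Myc ratio measures synuclein recovered per unit of captured ClpP, and input adjustment allows for unequal expression. Overexpression could drive an association that is rare at natural concentrations. However, both variants face that condition, and the question concerns these samples. It would erase a real difference only if binding approached saturation or expression differed greatly. Saturation is unlikely for a partner diluted into lysate, and the inputs will reveal unequal expression.

Triton does more than release protein. It opens mitochondria, allowing matrix ClpP to meet cytosolic synuclein throughout the overnight incubation, so recovery need not reflect binding inside cells. It also leaves large aggregates insoluble, which could remove some A53T complexes during clearing. Reversing the comparison would require losing enough of them to outweigh the stronger association. After two days in unseeded HEK293 cells, most synuclein should remain soluble, so some narrowing of the difference is more plausible than reversal. The near-physiological salt and cold incubation are mild, while the four washes should favour the more stable complex.

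The beads, antibody and tube walls also provide surfaces that could retain a stickier A53T protein independently of ClpP, and GFP could contribute binding of its own. Such background would need to approach the specific signal to mislead, and the IgG and GFP-only controls would expose it. Eluted antibody chains, near 25 and 50 kDa, could add background close to the bands of interest, but this would likewise appear in the IgG lanes.

A53T should therefore give a higher input-adjusted GFP/Myc ratio than wild type, making the A53T-to-wild-type quotient greater than one, with the controls near background. That result would indicate greater association with ClpP in these lysates, without establishing direct binding or its extent at endogenous levels.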